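A microbiologist who switches on a replacement gene with sugar, and sees a mutant regain its susceptibility to bacterial viruses, naturally credits the gene. Yet the sugar alone can rescue some metabolic mutants. Galactose probably bypasses the block, while arabinose acts by an unknown route. Whatever delivers a treatment may have effects of its own.

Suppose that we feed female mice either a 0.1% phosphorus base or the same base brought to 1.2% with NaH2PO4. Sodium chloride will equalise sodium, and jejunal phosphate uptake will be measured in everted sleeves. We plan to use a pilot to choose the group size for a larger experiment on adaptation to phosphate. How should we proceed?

Before counting mice, ask what else arrives with the treatment. Anything missing from the controls gets counted in its effect, however many replicates there are.

| Bacteria | Mice |
|---|---|
| Replacement gene | Phosphate |
| Accompanying sugar | Acid from the dihydrogen salt |
| Restored susceptibility | Altered uptake |

In rats, acidic high-phosphate diets can paradoxically raise intestinal uptake, a rise not reproduced with pH-matched diets. Acidity is an unproven cause and labs' results are mixed, so in mice this is a suspicion. Still, the pilot could size your experiment around the wrong effect.

Sodium chloride doesn't control for acid, so match diet pH with blended salts. For pH 7.2, start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Measure every diet, including the base, in identical water slurries, adjust until they agree, and balance sodium and potassium. Keep the acidic diet as a third pilot arm to check whether formulation matters. Then calculate group size from the pH-matched comparison.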